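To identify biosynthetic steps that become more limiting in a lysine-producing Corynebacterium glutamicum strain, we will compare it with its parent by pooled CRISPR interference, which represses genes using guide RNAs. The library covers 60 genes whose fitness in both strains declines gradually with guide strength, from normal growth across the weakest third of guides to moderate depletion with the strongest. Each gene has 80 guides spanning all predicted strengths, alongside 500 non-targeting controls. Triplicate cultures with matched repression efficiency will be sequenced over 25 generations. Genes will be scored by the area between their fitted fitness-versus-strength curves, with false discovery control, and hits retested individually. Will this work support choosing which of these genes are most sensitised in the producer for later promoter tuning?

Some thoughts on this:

A lysine producer diverts carbon, nitrogen and NADPH away from growth, so it may well divide more slowly than its parent. If we compared depletion per hour, that alone could make genes look different. Here the experiment is measured in generations, and 500 non-targeting guides give each strain its own baseline, so a general growth difference should largely cancel.

The strength axis needs more thought, because predicted guide strength is only a rough stand-in for actual repression. However, the same guides go into both strains and repression efficiency is matched, so a mispredicted guide is misplaced similarly on both curves. With 80 guides per gene, those errors should blur the fits a little without creating a consistent gap between strains.

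Could the area between the curves hide a real change? It could if a gene were so sensitive that even weak guides caused complete depletion, or so tolerant that none had any effect. Both curves would then sit against the same limit. But these 60 genes show normal growth across the weakest third of guides and only moderate depletion with the strongest. That gives us roughly 27 guides anchoring the baseline and 53 describing the decline, so an earlier or steeper fall in the producer should register as extra area.

Over 25 generations, we might also pick up mutants that escape repression or lose production. Escapers take over fastest when repression nearly stops growth, whereas moderate defects give an initially rare mutant much less advantage. A chance mutation would also generally affect one guide lineage in one culture, and would struggle to shift a fit supported by dozens of guides in triplicate. Individual retesting covers what remains.

We can be fairly confident that this work will identify which of the 60 genes are most sensitised in the producer. Graded repression is also a good match for the later task of adjusting promoter strength, so we should go ahead as planned.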